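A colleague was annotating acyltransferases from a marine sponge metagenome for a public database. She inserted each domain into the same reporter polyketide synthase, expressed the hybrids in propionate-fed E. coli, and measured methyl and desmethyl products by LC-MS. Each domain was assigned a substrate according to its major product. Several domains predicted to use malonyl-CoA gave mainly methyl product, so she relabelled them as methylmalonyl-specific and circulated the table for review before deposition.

The relabelled entries should read "undetermined" until they are retested. Her assay offers abundant methylmalonyl-CoA from propionate but only the host's meagre malonyl-CoA. The major product may therefore reflect the host's metabolism even when the sequence prediction is correct.

She should repeat the assay in a strain expressing Rhizobium trifolii matC and matB, which turn external malonate into internal malonyl-CoA. At OD600 0.6, cultures should be cooled to 18 °C, receive 0.1 mM IPTG and 20 mM each of propionate and neutralized sodium malonate, and incubate for six days. Parallel cultures should omit matBC, malonate or both.

Assignments should rest on the supplemented cultures, with both titres, the host and the feed deposited alongside. Supplementation can alter ratios more than a hundredfold, enough to overturn a label, although how these unfamiliar domains will respond is unknown. For any that do not respond, a parallel RppA culture can confirm increased malonyl-CoA through flaviolin absorbance at 340 or 520 nm. Even then, the result describes the whole hybrid module, where folding and gatekeeping may contribute.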